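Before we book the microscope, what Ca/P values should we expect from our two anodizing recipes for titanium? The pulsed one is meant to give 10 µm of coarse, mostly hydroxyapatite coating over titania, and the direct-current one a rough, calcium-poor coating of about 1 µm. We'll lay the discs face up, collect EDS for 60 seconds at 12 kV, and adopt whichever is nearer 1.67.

Your specimens differ in architecture as well as chemistry, and an instrument looking down on them responds to both. It merges thin layers with what lies below, while coarse relief can skew the signals that get out.

Your thin coating will be blended with its underlayer. The thick one may lose phosphorus X-rays or bear calcium-rich deposits, though that remains speculation. I wouldn't be surprised by about 2 for the pulsed recipe and something temptingly near 1.67 for the other, which would have you adopting the wrong one.

Exact values can't be forecast, because face-up readings exceed cross-section readings by a variable amount, up to around 0.5. Sections have the better, if sparse, backing from diffraction. Record diffraction patterns, then polish sections and make at least three line scans per recipe. Decide on the outermost 2 µm of the thick coating and the outermost 0.5 µm of the thin one.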